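Flow cytometry is meant to tell you how much receptor a cell carries. Yet the immune receptor Siglec-1 grips sugars on its own cell, and these hide it from one high-affinity antibody. Remove the sugars and staining climbs, as though more receptor had appeared. A different antibody barely changes.

Now consider nerve terminals in tissue where alpha-synuclein is clumping. An antibody that binds at the edge of the clump's core makes many terminals look empty, possibly because its site is buried. One that binds farther away still finds protein. Both times, the apparent amount depends on which antibody you ask.

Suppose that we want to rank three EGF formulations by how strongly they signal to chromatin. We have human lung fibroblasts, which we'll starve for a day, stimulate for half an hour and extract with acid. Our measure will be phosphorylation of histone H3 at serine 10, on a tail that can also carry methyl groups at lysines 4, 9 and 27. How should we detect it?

Look at what sits beside the thing we're counting, because anything crowding a recognition site can turn abundance into apparent scarcity. Our receptor is phosphoserine 10, and our sugars are two methyl groups on lysine 9. Many H3S10ph antibodies cannot bind that combination.

No analogy could tell you the next fact: in starved fibroblasts, the detectable rise after EGF can be confined to those dimethylated tails. Three good formulations might all look inert. Not every laboratory finds this, so you must check both forms.

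Make an H3K9me2S10ph antibody your main probe. First show on peptide spots that it recognises the double mark and ignores unmodified and singly modified tails. Run conventional H3S10ph and total H3 on parallel blots, normalise each mark to total H3, and rank the formulations by fold change over vehicle, one mark at a time.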